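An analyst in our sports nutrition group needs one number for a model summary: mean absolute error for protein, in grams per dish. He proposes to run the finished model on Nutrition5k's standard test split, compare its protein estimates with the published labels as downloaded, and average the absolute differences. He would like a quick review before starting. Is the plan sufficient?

Yes, the plan suits the question. Nutrition5k does contain a few dishes with grossly overstated weights, and they matter when the targets are mass, energy or fat. For those quantities they inflate the errors and can multiply the width of the agreement limits by as much as ten. Judging accuracy on those targets calls for auditing the weights and correcting gross mistakes first.

He, however, needs only protein mean absolute error on the standard test split. The known weight errors generally do not inflate that score, so the published labels are adequate, and repairing them is unnecessary for this summary. Using them also lets readers set his number beside other protein scores published on the same labels.

He should match each prediction to its dish, subtract the published protein value, take the absolute difference and average over all test dishes, including those the model handles poorly. The summary should name the split and say that the original labels were used. The analysis is approved as proposed.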